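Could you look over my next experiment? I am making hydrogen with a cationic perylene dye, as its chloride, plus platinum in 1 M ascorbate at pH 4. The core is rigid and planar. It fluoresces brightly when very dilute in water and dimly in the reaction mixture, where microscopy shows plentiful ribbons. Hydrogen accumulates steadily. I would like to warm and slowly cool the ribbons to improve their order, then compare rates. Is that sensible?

Yes, go ahead with the comparison. Concentrated ascorbate causes trouble for flexible cationic dyes that need aggregation to restrain their motion. It can dissolve them, so they need an anion such as iodide, and they may work best when precipitated quickly. Your core is already rigid, and you can see assemblies in the working medium. Dim emission is normal when flat dyes stack, so you have no reason to add salt in pursuit of brightness.

Split one batch of ribbons, keep half at room temperature, and warm and slowly cool the remainder in a sealed vial under nitrogen. Use absorption spectra to look for decomposition, and diffraction to see whether order improved. Then give both halves equal amounts of fresh donor and platinum, purge them, and illuminate them identically. Compare the linear hydrogen slopes per gram of dye across independent preparations, including the usual dark and dye-free blanks.

Extended order can help excitons and charges travel through stacks like yours. A gain is plausible but not assured, so keep whichever treatment gives more hydrogen.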